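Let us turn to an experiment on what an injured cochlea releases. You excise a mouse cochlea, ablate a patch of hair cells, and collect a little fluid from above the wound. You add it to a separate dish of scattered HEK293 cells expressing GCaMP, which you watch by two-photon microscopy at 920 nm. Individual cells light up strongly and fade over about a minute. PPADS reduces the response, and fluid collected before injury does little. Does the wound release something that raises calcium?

If we were imaging the cochlea itself, we would need identically ablated tissue without indicator, because that epithelium can brighten by itself with the same duration and PPADS sensitivity. But look at what is under the objective. Only fluid was transferred, so the cochlea's changing optics cannot contribute. We can therefore proceed normally. Subtract background, divide each cell's fluorescence change by its resting fluorescence, and compare fluids collected before and after injury across several cochleas. The straightforward reading holds: the wound releases something that raises calcium, probably through purinergic receptors.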